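How can an inactive protein domain pass an activity test? In a rodent malaria parasite, domains are fused to TetR, which holds them on DNA beside a reporter. TetR can activate that reporter itself, for unknown reasons. A control that releases the whole fusion therefore credits the domain with its anchor's work.

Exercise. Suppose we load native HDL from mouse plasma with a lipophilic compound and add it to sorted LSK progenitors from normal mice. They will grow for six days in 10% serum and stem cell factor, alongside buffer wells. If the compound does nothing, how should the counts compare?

Solution. Particle and compound are added together, and an idle passenger does not make its vehicle idle. HDL corresponds to TetR, so the counts need not be equal, and any difference would be blamed on the compound.

It is tempting to predict fewer cells, but HDL's suppression of progenitors is known mainly from mutant or fat-fed mice and LDL-stimulated cultures. Empty reconstituted phospholipid/apoA-I disks actually increase total and absolute LSK counts in normal cultures, by an unknown mechanism and without detectable β-catenin stabilization. An increase is therefore plausible, though native HDL may differ.

To find out, include mock-loaded HDL from the same batch, at equal lipid and apoA-I doses and feeding times. Measure both counts. An inactive compound should match those wells, wherever buffer falls.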